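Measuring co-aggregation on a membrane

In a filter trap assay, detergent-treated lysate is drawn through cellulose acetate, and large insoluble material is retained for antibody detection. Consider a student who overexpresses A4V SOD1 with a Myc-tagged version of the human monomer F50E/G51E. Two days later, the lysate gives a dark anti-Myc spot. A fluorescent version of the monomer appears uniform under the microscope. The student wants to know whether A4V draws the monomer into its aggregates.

A membrane, like a centrifuge, collects insoluble protein regardless of how it arose. Untagged F50E/G51E folds almost normally when purified, but 48 hours of overexpression in HEK293FT cells leaves it about as detergent-insoluble as A4V. Its fluorescent fusions nevertheless look soluble, so microscopy cannot qualify it for a biochemical assay.

Pelleting does not necessarily predict retention on a filter, and the student must measure the background directly. The Myc-tagged monomer is expressed alone, with the same cells, expression level, harvest time and detergent, beside similarly tagged wild-type and A4V standards. For each, retained signal is divided by soluble signal from a parallel blot, with both in the linear range.

Retention is a usable recruitment readout only when the monomer alone resembles wild type. Otherwise, ratios are compared with and without A4V at 24 and 48 hours. No constant is subtracted, because co-expression can alter the background itself. Association then requires separate evidence, such as retention in mutant inclusions after saponin treatment, checked with swapped tags and each fusion alone.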